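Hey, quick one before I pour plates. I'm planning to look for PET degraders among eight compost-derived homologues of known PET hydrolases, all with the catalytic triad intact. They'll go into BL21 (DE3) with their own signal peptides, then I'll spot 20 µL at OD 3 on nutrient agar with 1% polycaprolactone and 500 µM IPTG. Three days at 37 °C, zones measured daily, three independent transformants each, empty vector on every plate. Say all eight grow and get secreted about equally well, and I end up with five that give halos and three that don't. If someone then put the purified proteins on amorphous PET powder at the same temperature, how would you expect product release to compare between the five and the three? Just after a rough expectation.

The main thing to weigh is that polycaprolactone is a much easier substrate than PET. It is aliphatic and its chains are mobile at 37 °C, whereas amorphous PET is aromatic and still glassy. A halo therefore shows polyesterase activity without guaranteeing much PET turnover. That asymmetry makes the negatives informative, though. A secreted enzyme that cannot clear the easy polyester in three days is unlikely to attack the hard one, and an intact triad doesn't guarantee a properly folded, active protein.

I also wondered whether the plate itself could mislead you. If you disperse the polymer from acetone, leftover solvent or clumping could affect the enzymes or obscure zones, so drive off the solvent and pour an even suspension. IPTG induction can make cells leaky, but that mostly releases more of your enzyme, and the empty vector checks for host esterases. With growth and secretion comparable, neither effect is likely to create a false five-to-three split.

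I'd expect the five to release clearly more product as a group, with the three at or near the no-enzyme background. Most of the five should give detectable MHET and terephthalate, with some BHET, but the amounts could easily span tenfold or more, as a rough guess, and one or two may barely register. Absolute conversion will probably be low at 37 °C, especially for any compost enzymes that prefer higher temperatures, and halo size won't reliably rank the positives. It's a sensible first screen, so go ahead and pour.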